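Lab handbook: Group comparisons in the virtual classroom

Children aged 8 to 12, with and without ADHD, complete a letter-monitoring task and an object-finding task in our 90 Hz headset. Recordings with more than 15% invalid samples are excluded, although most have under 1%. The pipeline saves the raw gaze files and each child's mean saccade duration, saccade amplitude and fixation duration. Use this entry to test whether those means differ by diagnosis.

Always report a fit adjusted for data loss, even after exclusions. Work through each task separately.

1. Calculate `percent_invalid = 100 * invalid samples / all samples` for each child over the analyzed period. A saccade covers only about five samples, so one short gap can cut, divide or erase it. Long saccades are hit most often, and even slight loss can lower the means if it clusters around them.

2. Compare loss between groups with a rank-sum test, and plot every outcome against it. Removing the worst recordings does not ensure that the remaining groups were tracked equally well.

3. Fit `outcome ~ group + age + sex` with one row per child. This provides the reference estimate.

4. Fit `outcome ~ group + age + sex + percent_invalid`, keeping loss continuous. This is the essential step when loss is unequal. Keep the term even if ADHD causes the loss, since saccades shortened by a restless child's slipping headset are measurement error. Add a participant random intercept only if children contribute repeated rows.

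5. Report both group estimates and the loss slope with confidence intervals. An estimate that moves toward zero suggests that loss accounts for part of the difference. A steady estimate with a wider interval reflects reduced precision from correlated predictors.

6. Confirm that the groups overlap in loss, because adjustment cannot rescue them otherwise. If a few children drive the slope, refit without them or substitute `log(1 + percent_invalid)`.

7. Call a difference robust to loss only if it survives adjustment. Otherwise, write that it cannot be separated from tracking quality. Do not declare it an artifact, since loss may follow symptom severity and adjustment can remove real effects.

Direct evidence for the clipping mechanism is thin, so judge its importance from your own plots and paired fits.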